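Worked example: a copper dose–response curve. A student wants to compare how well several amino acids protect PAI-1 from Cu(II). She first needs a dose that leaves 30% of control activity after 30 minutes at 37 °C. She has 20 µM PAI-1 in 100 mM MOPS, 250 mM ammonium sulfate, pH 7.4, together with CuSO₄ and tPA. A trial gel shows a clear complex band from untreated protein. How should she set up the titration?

The experiment requires two buffers. Cold, concentrated ammonium sulfate is suitable for holding PAI-1, but carrying it into the reaction masks the response to copper. The dose giving half-inactivation is near 150 µM at 100 mM salt and more than sixfold higher, over 1000 µM, at 250 mM. The salt may stabilise the protein generally or weaken binding at the inactivating site.

The student should first dilute her stock to 10 µM in cold holding buffer. As each reaction begins, she mixes 40 µL of this with 60 µL of 17 mM MOPS containing copper at five-thirds of the intended concentration, with the pH corrected beforehand. The final ammonium sulfate concentration is 250 × 40/100 = 100 mM.

After incubating a series from 5 to 1000 µM and a copper-free control, she adds equimolar tPA and quantifies the complex by non-reducing SDS-PAGE. Remaining activity is (sample − background)/(control − background), and she interpolates 0.30 on a logarithmic dose axis. Timing must stay fixed because inactivation is progressive.

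The quoted midpoints are preliminary estimates. A parallel high-salt series will show whether dilution has made her preparation more sensitive.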